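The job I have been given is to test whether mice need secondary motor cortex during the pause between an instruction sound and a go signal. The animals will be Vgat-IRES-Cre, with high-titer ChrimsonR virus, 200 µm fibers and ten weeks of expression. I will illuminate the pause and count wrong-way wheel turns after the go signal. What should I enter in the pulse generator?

My instinct is to pulse fast to be certain of silence. But in this area, fast trains keep neurons inhibited after the light has gone, and my go signal comes straight away. I could impair the movement and wrongly conclude that the pause mattered.

Extra speed would gain me nothing locally, because 10 Hz already gives complete suppression. The lateral superior colliculus would need 20 Hz, so I must choose the lowest sufficient rate region by region. For these mice I will enter 10 Hz and 2 ms, with 635 nm light at 2 mW from the cable tip.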